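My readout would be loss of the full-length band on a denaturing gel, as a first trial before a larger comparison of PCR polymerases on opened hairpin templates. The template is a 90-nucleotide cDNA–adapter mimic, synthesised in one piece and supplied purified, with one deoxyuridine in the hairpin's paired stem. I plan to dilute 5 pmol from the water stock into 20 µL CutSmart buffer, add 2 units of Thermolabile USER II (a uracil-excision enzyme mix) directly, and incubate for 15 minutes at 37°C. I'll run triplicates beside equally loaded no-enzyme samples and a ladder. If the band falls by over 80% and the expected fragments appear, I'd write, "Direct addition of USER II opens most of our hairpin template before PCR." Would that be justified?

Your claim depends first on the enzymes having a suitable substrate. USER II removes uracil and then cuts the backbone at the resulting abasic site, a step that favours duplex DNA. Your uracil is in the paired stem, but the stock is in water, so it is worth asking whether that stem will form without annealing. Because both arms belong to one molecule, they should pair rapidly once CutSmart supplies salt and magnesium. Any dimers formed through the same stem sequence would also present paired uracil. Synthesis in one piece removes incomplete ligation as a concern, and purified material in water should bring little inhibitor with it.

The dose also looks reasonable. A unit is defined to nick about 10 pmol of a uracil-containing duplex in 15 minutes at 37°C, so you have roughly fourfold nominal capacity. Your stem might react more slowly, but that would leave full-length material and make you miss your threshold, not pass it falsely.

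Could the gel mislead you? Five picomoles is about 150 ng, enough to see a fivefold reduction with a sensitive stain. Loading losses or nonspecific degradation could weaken the band, but would not yield the expected discrete fragments reproducibly across triplicates. Heating can break some uncut abasic sites, although brief denaturation in ordinary formamide loading buffer is unlikely to account for cleavage on this scale.

Finally, a nicked stem can remain paired in the tube. For your purpose, however, opening means breaking the covalent connection so that the pieces separate on denaturation, which is what your gel tests. How well each polymerase amplifies the product is a matter for the later comparison, and your sentence makes no claim about it.

Go ahead as planned. If the band falls by over 80% and the expected fragments appear, your sentence is justified.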